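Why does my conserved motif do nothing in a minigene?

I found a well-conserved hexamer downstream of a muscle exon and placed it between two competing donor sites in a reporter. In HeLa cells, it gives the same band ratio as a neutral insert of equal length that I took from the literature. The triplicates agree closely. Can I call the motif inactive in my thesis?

Not yet, because both inserts could be suppressing the intron-proximal donor. Published neutral inserts may have been cleared only of exonic enhancers and silencers, and intronic elements are short and numerous enough to turn up by accident.

Check your control, including its junctions, against conserved intronic motifs as well. Then transfect six to nine unrelated, screened controls of that length, since some sequences act without a recognized motif. Compare your hexamer with their average, setting aside and reporting any that match a motif and shift accordingly. Until then, write that its activity is unresolved.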